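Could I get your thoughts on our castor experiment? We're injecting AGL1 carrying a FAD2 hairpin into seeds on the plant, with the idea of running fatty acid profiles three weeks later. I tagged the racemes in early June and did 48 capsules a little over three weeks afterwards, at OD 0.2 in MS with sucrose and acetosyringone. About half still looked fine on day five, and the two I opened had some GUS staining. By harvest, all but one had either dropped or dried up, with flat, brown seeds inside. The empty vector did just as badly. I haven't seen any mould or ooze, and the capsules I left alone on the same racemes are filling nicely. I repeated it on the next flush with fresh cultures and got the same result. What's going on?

My best bet is that you're injecting too early. Castor seeds injected at 20 to 30 days after pollination nearly all abort within three weeks, possibly because the endosperm is still dividing. The empty vector clears the hairpin, the healthy neighbours clear the plants, and flat seeds suggest they died before filling. A defence response to AGL1, which needn't produce ooze, is less likely.

Tag individual flowers, since a raceme opens over many days, and inject at about 40 days, when seeds are sturdier and oil synthesis is fastest. Much later, there is little synthesis left to change. Inject slowly, away from the seed's attachment, with a second hole to release pressure. Expect to lose half or more even then, so allow at least 25 capsules per construct for ten survivors.

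The best age may shift with cultivar and temperature, so open spares to check for well-defined endosperm that isn't yet drying. If unsure, try 35, 40 and 45 days and follow them to harvest, since day five understates losses.

If nearly all still die, compare untouched, puncture-only, buffer-only and empty-vector capsules, ten each. If buffer kills them, reduce the volume. If only bacteria do, try OD 0.05 or GV3101, washed into 10 mM MES and 10 mM magnesium chloride with acetosyringone. You could also harvest at seven to ten days, although existing oil will dilute any change further. Failing that, infiltrate excised endosperm, culture it for a few days and follow new lipid with labelled acetate.

Check that your GUS has an intron, because Agrobacterium can otherwise produce the stain itself. Compare the hairpin with FAH12 too, as it is similar enough to FAD2 to risk silencing both.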